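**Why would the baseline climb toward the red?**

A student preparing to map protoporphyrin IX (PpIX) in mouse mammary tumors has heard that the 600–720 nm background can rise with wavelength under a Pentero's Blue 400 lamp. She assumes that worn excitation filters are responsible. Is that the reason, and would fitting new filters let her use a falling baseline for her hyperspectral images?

The background can indeed rise on that microscope, although the tissue's own autofluorescence falls. Its frequency and steepness are not established, and neither is its cause. White light passing the excitation filters is a likely source, but that need not imply wear, and room light, detector response or absorption by blood could also tilt the spectrum. New filters therefore offer no guarantee.

The analysis need not wait for an explanation, since accommodating either slope is cheap. She should fit a·PpIX(λ), the photoproduct spectra and b₀ + b₁(λ − 660)/60, leaving b₁ unrestricted. A baseline barred from rising would match an upward background badly and probably undervalue faint PpIX.

Because tumors vary in blood content, she should also judge each pixel by its own uncertainty instead of a fixed concentration. The covariance s²(AᵀA)⁻¹, from residual variance s² and design matrix A, gives a 99.99% half-width that a must exceed.

If free fits, including those of PpIX-free tissue with glints, prove flat or falling everywhere, she can use a non-increasing baseline. Otherwise she should keep the slope free.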